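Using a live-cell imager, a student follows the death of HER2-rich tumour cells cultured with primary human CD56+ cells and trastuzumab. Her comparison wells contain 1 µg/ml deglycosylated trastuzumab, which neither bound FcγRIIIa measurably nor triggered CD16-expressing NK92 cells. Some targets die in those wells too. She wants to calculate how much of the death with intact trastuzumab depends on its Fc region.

1. How do deaths in the comparison wells arise? Besides spontaneous death and natural killing, the deglycosylated preparation may trigger primary cells, which are far more sensitive than NK92 cells.

2. Why not subtract them? Despite a roughly 200-fold rightward shift, such a preparation can give about 40% of parental killing at this dose. That estimate has a narrow basis, so she must measure her own.

3. What should she do? She should titrate both antibodies identically within each donor, subtract antibody-free coculture death, and accept silence only where the control matches that baseline.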